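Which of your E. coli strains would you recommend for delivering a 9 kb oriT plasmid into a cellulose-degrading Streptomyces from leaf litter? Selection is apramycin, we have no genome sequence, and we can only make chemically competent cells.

I don't supply strains, but I would get E. coli ET12567/pUZ8002 and S17-1, which most Streptomyces labs can share, and try both. ET12567 DNA lacks Dam and Dcm methylation, so it escapes the methyl-specific restriction common in this genus, making it the safer single choice without a genome. S17-1 grows faster and can give many more exconjugants if your isolate accepts methylated DNA. Chemically competent cells are fine for 9 kb.

Build the plasmid in DH5α, then transform each donor with 100 to 500 ng of miniprep, selecting with apramycin at 50 µg/ml. For ET12567/pUZ8002 only, add kanamycin and chloramphenicol at 25 µg/ml each. It transforms poorly and grows slowly, so allow up to two days for colonies. Before mating, check that your isolate is killed by 50 µg/ml apramycin and tolerates 20 to 25 µg/ml nalidixic acid.

Grow 10 ml of donor to an OD600 of 0.4 to 0.6, wash twice in plain LB and resuspend in 0.5 ml. Heat about 10⁸ spores in 0.5 ml of 2xYT at 50 °C for ten minutes, and run an unheated batch too, since wild isolates vary in tolerance. Cool, mix with the donor, spin down and spread on both soy flour mannitol and casein starch agar, each with 10 mM magnesium chloride, since a new isolate may yield exconjugants on only one. After 16 to 20 hours at 30 °C, overlay with 1 ml of water containing 0.5 mg nalidixic acid and 1.25 mg apramycin. Expect colonies in four to seven days, but keep plates at least ten. Restreak on selective agar without added magnesium, including shiny, nonsporulating colonies, as the salt can make exconjugants look that way, and confirm by PCR. Include a no-donor plate and, if possible, S. lividans as a positive control.

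If nalidixic acid harms the isolate, use a diaminopimelate auxotroph such as WM6026, which you remove by withholding the supplement. Should both donors give nothing while the control works, try more magnesium, ISP4 agar or young mycelium.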